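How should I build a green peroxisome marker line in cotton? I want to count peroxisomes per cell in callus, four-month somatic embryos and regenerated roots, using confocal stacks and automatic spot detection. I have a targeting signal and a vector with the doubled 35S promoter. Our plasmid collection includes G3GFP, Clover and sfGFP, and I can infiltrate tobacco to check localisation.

You will be comparing different cell types with one label, so its visibility has to last through all of them. A test in a single tissue can't establish that, because differentiation can affect even closely related labels differently. Whenever detection depends on brightness, a fading label looks like a loss of the thing labelled.

For you, dim peroxisomes would fall below the spot detector's cutoff, and you might report that embryos have fewer of them than callus does.

Your three proteins are not interchangeable here. All are bright in tobacco and cotton callus, but only sfGFP and Clover remain strong in four-month somatic embryos. G3GFP turns pale despite an identical vector and promoter. The cause hasn't been identified and the evidence is limited to one cultivar, but doubled 35S can plainly do the job.

Build the marker with sfGFP or Clover, and use tobacco just to confirm expression and targeting. Since your targeted version is new, regenerate several independent lines beside the untargeted protein in the same vector. Image callus, stage-matched embryos and roots with constant settings, subtracting empty-vector background. If both constructs fade, look into the promoter or tissue. If only your marker declines across lines, suspect that version of the protein. Start counting once its signal is shown to hold up after differentiation.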